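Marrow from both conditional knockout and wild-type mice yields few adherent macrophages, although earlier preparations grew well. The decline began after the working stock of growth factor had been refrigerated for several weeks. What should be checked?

Check the growth factor first, as it has most likely lost activity. Dilute M-CSF is generally reliable for only about a week in the fridge, especially without carrier protein, and poor growth in both genotypes argues against the knockout being responsible.

1. Split one wild-type marrow preparation between the old stock and a fresh aliquot, each at 25 ng/mL, keeping everything else identical. If you use L929 supernatant, compare old and freshly thawed at 20%. Many more adherent cells with fresh material by day 4 or 5 settles it, and you should discard the old stock.
2. If both grow poorly, try a different lot of M-CSF and check the dilution calculation. Then test another serum lot and fresh medium, particularly if either changed recently.
3. If growth is still poor, test for mycoplasma, verify incubator CO2 and check starting viability. Aim for about 5 million marrow cells per 10 cm non-treated dish, feeding on day 3 and harvesting on day 7.

Fresh factor may rescue cultures that are only a few days old, but I would use new preparations for genotype comparisons. From now on, store single-use aliquots at minus 80 °C, with 0.1% BSA for recombinant protein, and add them to medium on the day. Freezing spare marrow will let you test future batches without using another mouse.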